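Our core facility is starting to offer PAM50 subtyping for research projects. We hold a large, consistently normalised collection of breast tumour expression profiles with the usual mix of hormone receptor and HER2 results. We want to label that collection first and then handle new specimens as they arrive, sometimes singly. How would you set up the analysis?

Build one dependable reference from your collection and keep it. The customary choice, medians from a random subset with 60% oestrogen receptor positivity, leaves about five calls per hundred dependent on the draw. Large subsets do not eliminate this, because the subtypes blend into each other and borderline specimens need very little to cross over.

Start with that customary reference anyway, drawing at least 100 tumours, and give the whole collection preliminary labels by highest Spearman correlation. Next, work out each subtype's mean log2 profile from all its members. Add the profiles and divide by the number of subtypes, excluding Normal-like if it has few members. This is the crucial step, as it uses the full collection while giving rare and common subtypes an equal say. Centre the original log2 data on the result and classify once more.

Before launch, compare ten independently started runs. With RNA-seq, roughly one call per hundred should differ, and microarrays may be less consistent. Apply the saved reference only to identically quantified and normalised specimens, and tell clients when a call is close.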